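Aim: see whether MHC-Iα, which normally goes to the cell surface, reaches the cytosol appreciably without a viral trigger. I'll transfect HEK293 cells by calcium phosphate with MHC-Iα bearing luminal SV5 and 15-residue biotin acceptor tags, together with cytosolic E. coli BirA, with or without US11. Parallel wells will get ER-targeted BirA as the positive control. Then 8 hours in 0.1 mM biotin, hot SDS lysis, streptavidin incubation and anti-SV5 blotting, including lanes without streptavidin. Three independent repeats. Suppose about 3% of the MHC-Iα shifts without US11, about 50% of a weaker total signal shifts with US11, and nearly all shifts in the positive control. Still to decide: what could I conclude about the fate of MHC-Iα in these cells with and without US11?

The labelling system is the first thing that might do more than its intended job. BirA is highly selective for its acceptor peptide, and the cytosolic enzyme meets this tag only after it has left the lumen. Biotinylation therefore cannot have caused the exit being measured. The tags could impair folding, and biotin could modestly alter later degradation, but both arms share these reagents, and a 3% baseline gives no sign of gross disruption. Neither plausibly explains a rise to 50%.

Calcium phosphate also stresses cells and delivers many plasmid copies, so heavy chain may outstrip β2-microglobulin. Unassembled chains, failed ER import or damaged cells could each supply a few percent of labelled protein. That is enough to affect the interpretation of the baseline, though far too little to explain the US11 effect.

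The remaining handling steps could distort the shift. Hot SDS stops BirA before it can label newly released luminal tags, while residual biotin or reheating could prevent streptavidin binding. The nearly complete shift with ER-targeted BirA shows that the tag is usable and that detection works, so the low baseline is not a failed assay. Lanes without streptavidin exclude pre-existing slow bands.

Without US11, about 97% of the MHC-Iα present is unlabelled, consistent with its remaining in the secretory pathway or at the surface, and only a small pool shows cytosolic exposure. That pool probably reflects ordinary quality control of overexpressed protein. With US11, about half of the surviving protein has exposed its luminal end to the cytosol, and the weaker total fits dislocation followed by proteasomal degradation. These percentages describe protein present at harvest, so 3% does not mean that only 3% of all chains ever take that route. A brief proteasome block would help assess that traffic, and surface SV5 staining would confirm where the unlabelled majority goes.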